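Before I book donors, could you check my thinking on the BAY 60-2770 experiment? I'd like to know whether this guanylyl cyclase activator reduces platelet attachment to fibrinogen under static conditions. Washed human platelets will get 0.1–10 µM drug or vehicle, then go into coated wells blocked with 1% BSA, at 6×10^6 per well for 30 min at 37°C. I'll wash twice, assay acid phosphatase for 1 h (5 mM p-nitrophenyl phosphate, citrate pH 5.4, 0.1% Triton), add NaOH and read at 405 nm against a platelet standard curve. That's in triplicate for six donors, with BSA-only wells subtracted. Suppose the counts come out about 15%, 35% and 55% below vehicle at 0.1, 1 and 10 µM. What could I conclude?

The colour reports acid phosphatase left in the well, so I first wonder whether the drug could lower it with adhesion unchanged. Direct inhibition would need to remove over half the activity after two washes and lysis. Assuming roughly 1–5% carryover per wash, 10 µM leaves only nanomolar free drug, facing 5 mM substrate. Some could remain in the platelets, but it would have to be a potent phosphatase inhibitor, which I have no reason to expect. Adding drug to a known platelet lysate would check this cheaply.

Could secretion change the enzyme content per platelet? Activated platelets can release some lysosomal enzyme, but suppressing activation would retain more and slightly understate inhibition. Without a real fall in retained platelets, I would therefore expect essentially flat readings.

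Provided the readings fall within your standard curve and the effect holds across donors, I would conclude that BAY 60-2770 reduces static platelet attachment to fibrinogen in a concentration-dependent way, by about 55% at 10 µM. That fits cGMP-mediated inhibition, although this assay alone does not establish the mechanism or separate initial binding from firmer, wash-resistant attachment. I would book the donors.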